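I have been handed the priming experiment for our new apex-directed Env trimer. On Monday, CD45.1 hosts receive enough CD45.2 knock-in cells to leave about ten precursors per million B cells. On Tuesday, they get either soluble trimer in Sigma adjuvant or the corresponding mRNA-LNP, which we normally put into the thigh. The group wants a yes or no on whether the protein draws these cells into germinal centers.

My instinct is to use the thigh for everything, but that could hand me a false no. With precursors this scarce, such a protein can look inert intramuscularly and still prime intraperitoneally.

So I will mix 10 μg in 100 μL PBS with 100 μL adjuvant for at least 25 minutes, inject it intraperitoneally, and count antigen-binding CD45.2 germinal center cells in spleens on days 8 and 13. The mRNA keeps its usual route and inguinal readout. Our trimer may behave differently, so I will add intramuscular protein as a third group to find out.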